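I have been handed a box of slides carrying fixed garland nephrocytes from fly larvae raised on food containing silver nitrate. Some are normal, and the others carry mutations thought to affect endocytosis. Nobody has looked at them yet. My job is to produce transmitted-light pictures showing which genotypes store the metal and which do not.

My instinct is to protect silver from light, but unexposed inclusions can be so faintly yellow that I would underestimate uptake. Ultraviolet turns them permanently brown, so I should apply it deliberately. I will focus in brightfield, give each cluster a timed 10 seconds of mercury-lamp light through the DAPI cube, and then take the brightfield picture. Since colour depends on light history, even empty-looking mutants get the identical dose. That duration is not a proven optimum, so I will first check on a spare control when darkening stops.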